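In Cre fate mapping of the mouse forebrain, a region can be blank with ROSA26R lacZ even though the progenitors you are tracing supply it with neurons. Reading that blank as absence drops real descendants from your map.

Suspect recombination first, because ROSA26R labels most adult forebrain neurons with suitable drivers. The striatum is largely blank with one driver and labeled with another. In the Fgf8-CreER lineage, tamoxifen at E9.5 gives less cortical and olfactory bulb label than at E8.5, while still labeling the septum. Confirm that Cre is active in the relevant progenitors before they produce your neurons. With CreER, one way to choose the timing is to compare pulses on successive days. If recombination is weak and the driver retains a neomycin cassette, removing it is worth trying.

The reporter may also matter. Limited, qualitative evidence suggests that in Fgf8-CreER and Fgf17-CreER forebrains at E18.5, ROSA26R misses some neurons that Tau-lox-STOP-lox-mGFP-IRES-nLacZ reveals. The cause is unknown.

Results differ between labs on how completely ROSA26R labels neurons, so check it with your driver and age. Immunostain spare sections from several animals and a Cre-negative control for β-gal and a neuronal marker, covering both the blank region and a known target of the lineage. If double-positive cells appear in the blank region but not in the control, X-gal staining was missing neurons. If the known target is poorly labeled, try adjusting Cre timing or efficiency first. A well-labeled target does not prove that the blank region receives nothing.

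ROSA26R alone is right for concluding that a stained region receives cells, provided no-tamoxifen controls for CreER and Cre in situ hybridization exclude leaky or ectopic activity. It is also right for locating progenitors, which the Tau reporter misses. It may suffice for interpreting blanks if already validated in the relevant neurons under your conditions.

Otherwise, when your conclusion depends on an absence, cross the driver separately to a neuronal reporter such as Tau, matching tamoxifen treatment, age and section levels. CreER labeling is mosaic and varies between individuals, so attribute a difference to the reporter only if it recurs across animals and litters.

Before interpreting any blank region, check Cre timing and efficiency, then report the blank as "no contribution detected with this driver, timing and reporter."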